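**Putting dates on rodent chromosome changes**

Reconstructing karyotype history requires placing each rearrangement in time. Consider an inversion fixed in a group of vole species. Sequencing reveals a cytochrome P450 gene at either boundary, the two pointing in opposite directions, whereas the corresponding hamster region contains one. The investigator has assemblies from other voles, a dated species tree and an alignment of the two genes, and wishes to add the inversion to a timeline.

Two histories yield this arrangement. Repair of staggered breaks can copy DNA during inversion, or an inversion can separate tandem genes that have long been diverging. The hamster cannot decide between them, because a tandem pair may have arisen within voles. Nor is the one-event history a safe default, since breaks do fall between existing duplicates.

Begin with the distribution of the inversion. The carriers' last common ancestor sets its younger limit, and their split from the nearest noncarriers sets its older limit, unless ancestral polymorphism persisted across that split.

Next, align the boundaries with one another and with an uninverted chromosome. Staggered breaks often leave duplicated spacer DNA and partial or decayed genes. Complete genes raise suspicion of prior duplication, which should be tested with a gene tree and a search for tandem copies in uninverted voles.

Finally, divide corrected synonymous divergence by twice the per-lineage neutral rate for voles. Assign this age to the inversion only when it fits the limits and the structure indicates staggered breaks. Otherwise, draw the inversion as an interval and the duplication separately. The duplication supplies an approximate maximum, provided gene conversion has not continued. Too few cases are known to support a correction factor.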